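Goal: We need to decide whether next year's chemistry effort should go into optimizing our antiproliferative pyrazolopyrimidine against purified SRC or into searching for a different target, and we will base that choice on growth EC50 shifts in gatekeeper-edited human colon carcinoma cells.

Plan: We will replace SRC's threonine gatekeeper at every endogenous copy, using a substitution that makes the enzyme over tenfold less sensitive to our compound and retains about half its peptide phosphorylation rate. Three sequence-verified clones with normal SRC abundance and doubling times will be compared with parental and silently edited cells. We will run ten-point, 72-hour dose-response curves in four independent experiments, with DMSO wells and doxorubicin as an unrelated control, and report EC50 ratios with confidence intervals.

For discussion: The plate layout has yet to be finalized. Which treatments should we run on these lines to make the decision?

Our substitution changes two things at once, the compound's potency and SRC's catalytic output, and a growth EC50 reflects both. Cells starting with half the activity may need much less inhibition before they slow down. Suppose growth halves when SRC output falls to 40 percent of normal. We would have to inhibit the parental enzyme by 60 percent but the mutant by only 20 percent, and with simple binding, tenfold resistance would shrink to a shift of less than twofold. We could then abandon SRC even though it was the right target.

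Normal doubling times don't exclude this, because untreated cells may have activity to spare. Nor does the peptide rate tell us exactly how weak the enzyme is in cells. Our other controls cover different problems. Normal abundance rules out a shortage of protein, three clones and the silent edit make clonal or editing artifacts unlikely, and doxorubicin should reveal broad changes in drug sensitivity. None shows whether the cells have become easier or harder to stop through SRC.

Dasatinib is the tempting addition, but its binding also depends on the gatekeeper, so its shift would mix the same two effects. It also inhibits SRC's relatives, which raises another question. What if the clones grow normally because YES or FYN has taken over some of SRC's work? Both keep their threonine gatekeepers, so our pyrazolopyrimidine may well inhibit them. Greater reliance on such a backup could erase or reverse the shift even if SRC is the target in parental cells.

We should profile the inhibitors against both forms of SRC and its expressed relatives, since selectivity within this family is hard to obtain. Then every line should get DMSO and full curves of our compound, doxorubicin, a selective inhibitor of the likeliest backup, and a second SRC inhibitor that spares that backup and that the mutant resists.

Clear resistance to our compound, absent with doxorubicin, would justify optimizing against SRC. If the mutants are instead hypersensitive to the backup inhibitor, but not to the sparing inhibitor or doxorubicin, compensation is probably confounding the comparison. That would not prove SRC is the target, but like reduced reserve, it would make an unchanged EC50 no reason to abandon SRC.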